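A cell can have all the fuel it wants and still lack one ingredient for the job you've given it. When that happens, perfectly capable machinery looks incapable.

Take the enzyme assembly lines that build certain antibiotics. You swap in a part that should select a different building block, express it in E. coli fed propionate, and get mostly the old product. Has the swap failed? You can't tell, because your feeding boosts the old block while the new one remains scarce.

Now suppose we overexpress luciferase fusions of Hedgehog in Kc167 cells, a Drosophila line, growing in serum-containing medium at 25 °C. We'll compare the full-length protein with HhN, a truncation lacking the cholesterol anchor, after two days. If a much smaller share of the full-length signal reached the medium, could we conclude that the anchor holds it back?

Once again we'd be judging a protein without knowing whether its reaction is supplied. The assembly line is now Hedgehog's self-cleaving domain, and the scarce block is cholesterol, which fly cells cannot synthesise. There's no rival product this time, just uncut precursor glowing inside the cell. So we might blame the anchor for retaining molecules that never received one.

In S2 cells, another fly line, ordinary complete medium can impose exactly this limit. Add cholesterol, and full-length Hedgehog is cleaved and secreted more, while HhN secretion is no higher. For Kc167, that gives us grounds to check. Grow both constructs with and without 1× water-dispersible cholesterol, for five days beforehand and throughout expression, and blot the lysates. If cholesterol is limiting, the cleaved fraction and full-length release should climb together. Then titrate until cleavage plateaus, and report that fraction alongside your secretion ratio.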